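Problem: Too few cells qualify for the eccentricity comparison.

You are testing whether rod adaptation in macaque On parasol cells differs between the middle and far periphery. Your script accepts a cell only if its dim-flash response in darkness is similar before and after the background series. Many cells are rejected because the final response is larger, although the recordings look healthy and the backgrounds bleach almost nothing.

Likely cause: Darkness nonlinearly suppresses small responses, keeping gain just under maximum. Light exposure apparently loosens this suppression, so your rule can reject stable cells and admit declining ones. Several dark minutes may not restore the original state.

Remedy: Take every dark measurement before the first background. Next, record fixed flashes on roughly 0.05 isomerizations per rod per second, where weak responses are linear, and revisit that level between backgrounds. Reject stretches showing sustained changes there beyond trial variability. For existing recordings, use a repeated dim background if available; otherwise, label stability unverified.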